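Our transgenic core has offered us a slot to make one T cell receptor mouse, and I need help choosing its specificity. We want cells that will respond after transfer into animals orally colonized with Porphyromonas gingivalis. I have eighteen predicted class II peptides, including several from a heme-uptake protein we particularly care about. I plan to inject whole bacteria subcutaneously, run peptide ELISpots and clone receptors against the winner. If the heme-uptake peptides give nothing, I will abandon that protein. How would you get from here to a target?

Change the immunization before letting it choose your mouse. Subcutaneous priming with whole P. gingivalis can yield a negative peptide recall for an epitope that mouse T cells recognize after oral colonization. This rests on a single epitope and no control for priming, yet it is reason enough not to abandon your protein over a blank. The response may be divided among too many epitopes, or the priming may just be weak. Immunizing with peptides gets around both.

1. Divide the candidates into two pools of nine. Inject each subcutaneously, with 100 µg per peptide and 25 µg LPS in incomplete Freund's adjuvant. Keep an adjuvant-only group.
2. Twelve days later, purify CD4 cells from draining nodes and spleen. Put 5 × 10^5 in each well with 3 × 10^5 naive splenocytes irradiated at 2000 rads, in 200 µl.
3. Give separate wells three-peptide subpools at 25 µg/ml per peptide, killed bacteria at 1 × 10^8 CFU equivalents, no antigen, or ConA at 2.5 µg/ml.
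4. Develop IFN-γ and IL-17A spots at 46 hours.
5. Where a subpool and the bacteria both stimulate, immunize new mice with that subpool. Test its members individually, again beside bacteria.
6. Make tetramers for the successful peptides, and use them at 25 nM to enrich cells from colonized and sham mice. Success in both recalls does not ensure that a tetramer will work.

Pay closest attention to the killed-bacteria wells. Free peptide can bind class II directly, whereas bacterial protein generally has to be taken up and cleaved. Choosing on peptide spots alone could leave you breeding a line whose cells ignore the organism.

Keep the heme-uptake peptides in the screen, and give the core a receptor against a candidate that passes both recalls and shows tetramer-binding cells expanded by colonization.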